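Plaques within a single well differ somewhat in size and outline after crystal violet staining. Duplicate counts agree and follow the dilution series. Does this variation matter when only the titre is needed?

No, this doesn't matter for the titre. Each plaque counts as one infectious unit whatever its size, and agreeing duplicates that follow the dilution series are good evidence that the assay is working. Some variation is normal, because infections start at slightly different times and local cell density and overlay depth differ.

Count wells with well separated plaques, roughly 20 to 100 in a six-well plate, and keep a consistent rule for small or touching ones. If you are unsure of a spot, check it under the microscope. A real plaque usually has a rim of rounded or damaged cells, whereas a pipette scratch has clean edges.

Divide the mean count by the dilution and the inoculum volume in millilitres to get PFU per ml, and carry on using the stock.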